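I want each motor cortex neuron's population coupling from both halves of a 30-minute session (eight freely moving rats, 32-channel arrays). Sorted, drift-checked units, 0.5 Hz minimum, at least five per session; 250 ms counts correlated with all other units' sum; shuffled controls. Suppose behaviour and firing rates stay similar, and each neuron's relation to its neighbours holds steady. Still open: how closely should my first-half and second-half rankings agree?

Let's start with how much data each half gives us. Fifteen minutes contains 3,600 bins, and even a 0.5 Hz unit supplies about 450 spikes. With independent bins, the sampling error on a correlation would be about 0.017. Slow fluctuations make adjacent bins resemble each other, so we can allow roughly 0.02 to 0.03.

Since the true couplings hold steady, agreement depends on how that error compares with the differences between neurons. If we take a plausible standard deviation of 0.1 across neurons, reliability is the true variance divided by true plus error variance, which comes to a little over 0.9. To pull it down to 0.5, the spread would have to be as small as the error, which would be a surprisingly uniform cortical population.

Could 250 ms bins mislead us? They merge fast synchrony with slower shared fluctuations, so 10 ms bins might order the neurons differently. However, we use the same width in both halves and measure the same stable quantity twice. Bin width affects what the ranking means, but gives us no reason to expect the halves to disagree.

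What about sessions with only five units? There, the population is just four other cells, so couplings may be smaller and ranks are coarse. One swap between adjacent neurons takes Spearman's correlation from 1 to 0.9, and two separate swaps take it to 0.8. That will scatter the results from small sessions, but the reference cells are the same in both halves, so it shouldn't erase the overall agreement.

We should therefore expect close agreement, with within-session rank correlations of roughly 0.8 to 0.9, and higher where units are plentiful and well separated in coupling. Strongly and weakly coupled neurons should keep their places, while near ties trade positions. The plan works as it stands for coupling at the 250 ms timescale.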